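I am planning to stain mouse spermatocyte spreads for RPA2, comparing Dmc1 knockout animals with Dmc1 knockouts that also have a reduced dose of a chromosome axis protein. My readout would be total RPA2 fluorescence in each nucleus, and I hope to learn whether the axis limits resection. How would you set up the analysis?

Reduced axis protein in a repair-blocked background is what stands out. In SK1 dmc1Δ rad51Δ yeast, lowering Red1 makes large, DAPI-poor RPA clumps more frequent, and clumps also form in rad50S yeast, which cannot resect. That may not carry over to mice, so start by blind-scoring about 100 stage-matched nuclei per genotype for them. If they are rare, score RPA2 normally. If they are common, tally them apart from foci and tracks, add a resection-defective control if available, and decide the resection question with a physical DNA assay, measuring break levels separately.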